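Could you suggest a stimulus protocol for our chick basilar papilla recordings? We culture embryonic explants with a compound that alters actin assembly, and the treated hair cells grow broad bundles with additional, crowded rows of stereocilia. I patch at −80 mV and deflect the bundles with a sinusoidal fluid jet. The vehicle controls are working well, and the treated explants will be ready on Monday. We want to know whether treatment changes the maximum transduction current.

Build the protocol around two identical bursts with a steady push toward the tallest row between them. Crowded bundles can move poorly, so a gentle sinusoid may miss channels, while a forceful one can split the rows before recruiting them all. Either way, treated cells would read too low.

1. Begin with five cycles at 50 Hz and a 100 ms push, resting several seconds between sweeps.
2. On spare explants, learn which drives separate rows, and try the second burst during and just after the push. Adopt one timing for treated and vehicle cells. With a held push, verify that the negative half-cycle still closes the channels.
3. Raise the sinusoid until the current levels off, staying below damaging drives, and leave it there.
4. Add the push at a quarter of peak drive, increasing it carefully until the second response stops growing.
5. Divide the second burst's mean peak-to-peak current by the first's. A ratio above one suggests missed current.

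Compare the largest reproducible currents from intact bundles, calling unsaturated values lower bounds. The settings are unvalidated and the limited evidence comes from mice, so check that any gain in chick disappears when you omit the push.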